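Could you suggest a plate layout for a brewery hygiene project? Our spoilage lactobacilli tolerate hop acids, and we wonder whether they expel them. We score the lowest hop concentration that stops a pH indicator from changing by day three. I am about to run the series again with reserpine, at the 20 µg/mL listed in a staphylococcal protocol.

Make your first plate hop-free, with 0, 5, 10 and 20 µg/mL reserpine at constant solvent. Borrowed doses can stall growth, and your indicator would score that as hop sensitivity. Mycoplasma hyopneumoniae, for instance, is inhibited at 20 but can tolerate 5. Your organisms need their own limit.

Keep the highest concentration that causes no delay in color change, testing lower if all fail, and verify it with daily viable counts. Then run the hop series with and without that amount, retaining hop-free controls. A repeatable fourfold or greater fall suggests efflux.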